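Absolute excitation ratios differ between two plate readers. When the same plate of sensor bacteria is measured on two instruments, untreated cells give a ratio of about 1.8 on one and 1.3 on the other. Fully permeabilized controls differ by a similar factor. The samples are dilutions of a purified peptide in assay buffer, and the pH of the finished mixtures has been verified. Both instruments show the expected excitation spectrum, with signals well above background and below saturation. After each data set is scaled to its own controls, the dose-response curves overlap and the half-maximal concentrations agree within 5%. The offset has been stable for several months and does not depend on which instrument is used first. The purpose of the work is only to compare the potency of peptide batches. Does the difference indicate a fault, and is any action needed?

No, this does not indicate a fault, and neither instrument needs correcting. An excitation ratio depends on the reader as well as the cells, because lamp output, optics, bandwidths and gain weight the two channels differently. That multiplies all ratios by a roughly constant factor, which is what you see in both the untreated and permeabilized controls. Scaling cancels that factor, and agreement within 5% on half-maximal concentrations is very good for a cell-based assay.

Carry on normalizing each plate to its own controls on the same reader, and avoid pooling raw ratios across instruments. If you don't already, include a reference peptide batch on each plate and report potency relative to it, which also accounts for day-to-day variation in the cells. Note each reader's usual control ratios in the protocol so that colleagues know the offset is expected.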